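A procedure intended to do one thing to a molecule may also do another. Enzymologists add iron to keep oxygenases active, but when the product contains an oxygen–oxygen bridge, the supplement can leave an isomer in its place. Free iron probably breaks the bridge, and the enzyme is credited with the wrong reaction.

Similarly, biochemists use maleimide dyes to tag a protein's cysteine. If a disulfide blocks that site, prolonged incubation tags amines instead, yielding a fluorescent protein that passes for the intended one. Each procedure manufactures an unrequested form.

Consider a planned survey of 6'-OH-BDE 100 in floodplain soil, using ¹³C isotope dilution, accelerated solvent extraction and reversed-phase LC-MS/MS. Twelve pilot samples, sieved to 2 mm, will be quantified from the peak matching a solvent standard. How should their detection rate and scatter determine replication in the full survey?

Here the extraction takes the place of the iron or the long incubation. With sediment, it enhances conversion of this analyte and its label into an unidentified, slightly earlier-eluting OH-pentaBDE. Soil may behave similarly, although that needs checking. If so, the pilot could understate detections, and additional replicates would merely repeat the bias.

Before fixing numbers, compare an extracted soil spike with the solvent standard. Conversion should show as an earlier peak in both channels. If it does, the extraction can stay, because the label identifies the new form. Locate the pair in each injection's labeled channel, confirm the coeluting native peaks, and sum parent and product per channel before taking ratios, calibrants included. Base replication on those results.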